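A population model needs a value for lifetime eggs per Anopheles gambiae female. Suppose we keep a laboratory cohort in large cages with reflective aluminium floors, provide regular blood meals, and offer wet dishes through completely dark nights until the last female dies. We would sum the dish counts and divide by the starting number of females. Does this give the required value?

Each night's laying divides into D eggs in the dish and F on the floor, where these females often lay when the dish is unlit. The dish's share is p = D/(D + F), so dish counts give only p times the fecundity sought. Measure F for two nights, starting from clean floors, and keep the plan if it is negligible. Otherwise, if light concentrates laying, dimly illuminating the dish all night should raise p. Alternate lit and unlit nights, cleaning first and fixing the dish's position. If p rises, light every collection, and add any remaining floor eggs to the lifetime sum.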